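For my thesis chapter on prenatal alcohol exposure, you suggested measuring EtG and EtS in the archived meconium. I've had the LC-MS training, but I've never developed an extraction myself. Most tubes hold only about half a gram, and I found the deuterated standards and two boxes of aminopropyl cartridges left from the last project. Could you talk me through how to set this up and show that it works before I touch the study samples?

Develop the method on pooled non-study meconium, using 100 mg portions so each study tube allows repeats. Look for the last project's SOP too. Otherwise, I'd start here:

1. Optimise the LC-MS in negative mode on a polar C18, monitoring 221 to 75 and 85 for EtG, and 125 to 97 and 80 for EtS. Check the old deuterated standards for signal and unlabelled analyte.

2. Mix and weigh the meconium, add 10 ng of each internal standard and 0.5 mL methanol, vortex and sonicate for 15 minutes. Mix in 1 mL acetonitrile and centrifuge. Aminopropyl retains best from high acetonitrile.

3. For 100 mg cartridges, use 1 mL of each solution, freshly made. Condition with methanol, then 1% aqueous formic acid. Load slowly, wash with methanol and vacuum dry for 3 minutes.

4. Elute EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. This leaves EtG and interferences bound, whereas ammonia in methanol releases them too. Next, wash off interferences with 1% formic acid in methanol, then methanol. Dry again and elute EtG with 3% formic acid in methanol.

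5. Dry the eluates separately at 40 °C, since mixing them forms ammonium formate, which suppresses the signal. Combine the residues in 100 µL of 0.1% aqueous formic acid.

6. Analyse every fraction from spiked meconium initially, as sorbent brands may differ. If the acid wash removes EtG, weaken it. If either analyte breaks through persistently, try polymeric anion exchange and reoptimise.

7. Validate with matrix calibrators (roughly 10 to 1,000 ng/g, lower for EtS) and three QC levels, five replicates on three days. Aim for bias and CV within 15%, or 20% at the quantification limit. Check recovery, carryover, stability, and blanks and matrix effects in six individual meconiums.

Keep the archive frozen until then, as bacteria can alter EtG.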